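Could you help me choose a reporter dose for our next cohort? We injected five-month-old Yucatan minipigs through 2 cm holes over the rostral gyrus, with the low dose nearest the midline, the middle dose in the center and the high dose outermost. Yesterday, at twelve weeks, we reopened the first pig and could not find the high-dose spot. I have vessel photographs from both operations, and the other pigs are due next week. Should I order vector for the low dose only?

Most people would rank the visible spots by brightness and drop the high dose as toxic or ineffective. Hold the order, because your doses are confounded with position. In young Yucatans, skull remodeling can put the lateral cortex under bone within one to three and a half months, while medial cortex remains exposed. Your high dose went exactly where a healthy label would disappear.

Next week, match each animal's vessels to its original photograph and image the medial site first. Then trace the vessels toward any missing site, extend the hole laterally, resecure any protective disk and check fluorescence. Score a site as negative only after seeing its cortex. Until then, enter it as unobserved, including yesterday's, and compare doses only among exposed sites.

For the new cohort, put every injection in the medial half, clear of the sagittal sinus and its veins, and rotate the doses among front-to-back positions. No safe margin is established, and even central sites are uncertain, so measure each site's distance from the rim at both surgeries.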